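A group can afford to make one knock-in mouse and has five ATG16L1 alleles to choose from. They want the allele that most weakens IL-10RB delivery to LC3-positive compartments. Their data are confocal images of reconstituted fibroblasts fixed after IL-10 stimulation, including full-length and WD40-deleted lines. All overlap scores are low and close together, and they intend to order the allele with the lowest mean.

The choice depends on what a score contains. In a snapshot, it is approximately b + kτ, where b is chance overlap, k is the arrival rate per receptor vesicle and τ is time spent with LC3. Two alleles therefore differ by τΔk. For IL-10RB, τ is probably so short that noise would choose the mouse.

To enlarge τΔk, slow the exit by pretreating with bafilomycin A1. Although it blocks V-ATPase-driven lipidation, which also needs the WD40 domain, it reveals this particular WD40-dependent overlap.

Try 75–100 nM for one to two hours, then 50 ng/ml IL-10 for 30 minutes with the drug maintained. Score the LC3-positive fraction of receptor vesicles per cell, report vesicle totals, and estimate b by shifting one channel. If b and τ are similar across lines, both cancel in (allele − deletion)/(full-length − deletion).

Timing and sensitivity to mild alleles are not established, so tune the exposure on the controls. Order the lowest-scoring allele only if those controls separate clearly and its defect repeats.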